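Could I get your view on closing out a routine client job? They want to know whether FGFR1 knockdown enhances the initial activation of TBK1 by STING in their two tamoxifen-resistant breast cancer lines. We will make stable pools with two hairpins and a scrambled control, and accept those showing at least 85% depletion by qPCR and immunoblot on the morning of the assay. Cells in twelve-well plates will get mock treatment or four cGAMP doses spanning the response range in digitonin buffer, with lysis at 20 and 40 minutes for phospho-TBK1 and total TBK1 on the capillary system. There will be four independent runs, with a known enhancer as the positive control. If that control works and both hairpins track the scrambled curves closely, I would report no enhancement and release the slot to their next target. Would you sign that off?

The main way a negative result could mislead here is if the control cells were already responding maximally, leaving no room for enhancement. Four doses spanning the response range should deal with that, because greater sensitivity would show at the lower doses and a higher maximum at the top. The known enhancer also shows whether the assay can register an increase. A brief shift in timing could escape two sampling points, but 20 and 40 minutes are sensible for initial activation after direct delivery, and I think the risk of a meaningful effect being invisible at both is small.

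Stable pools can lose their knockdown, but you are confirming RNA and protein depletion on the morning of the assay. Residual FGFR1 might still signal, and the cells might adapt during selection. Those possibilities limit what you could say about complete loss or acute inhibition, although the client has asked about knockdown. An off-target effect could conceal enhancement, but it is unlikely that two different hairpins would each cancel it so neatly that they matched the scrambled curve across doses.

Digitonin largely bypasses differences in cGAMP uptake, which suits a question about STING activating TBK1. Measuring total TBK1 separates phosphorylation from changes in abundance, and the mock wells would reveal a raised baseline that might otherwise flatten the fold response. Interferon output could still change further downstream, but measuring it would answer a different question. Close agreement over four independent runs is reasonable evidence against a substantial effect, even though it cannot exclude a very small one.

Yes, I would sign it off as designed. If the positive control works and both hairpins track the scrambled curves, report that FGFR1 knockdown of at least 85% produced no detectable enhancement of cGAMP-induced TBK1 phosphorylation at 20 or 40 minutes in these two lines, and release the slot.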